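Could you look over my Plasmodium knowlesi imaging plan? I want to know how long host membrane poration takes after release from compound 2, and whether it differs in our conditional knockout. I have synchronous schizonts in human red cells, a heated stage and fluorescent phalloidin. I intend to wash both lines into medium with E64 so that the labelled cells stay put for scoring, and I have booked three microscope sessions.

Leave E64 out of the timed dishes. In P. falciparum it can roughly double the time to vacuole rupture and poration, and may hide differences between equally treated lines. Wash into warm medium with phalloidin, start filming within about 4.5 minutes, and choose your window from a 30-minute pilot, extended if ruptures continue. Time everything from washout, taking host rupture as the upper bound wherever you miss poration. Reports are mixed and your species may differ, so check by comparing vacuole rupture times against a separate E64 dish each session.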